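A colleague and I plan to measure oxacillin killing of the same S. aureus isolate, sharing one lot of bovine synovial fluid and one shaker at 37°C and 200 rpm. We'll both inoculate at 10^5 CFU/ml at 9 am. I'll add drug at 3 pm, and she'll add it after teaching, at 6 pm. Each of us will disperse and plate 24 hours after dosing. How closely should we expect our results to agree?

Variation between fluid lots is the familiar reason for disagreement, and sharing a lot removes it. However, you have matched how long the treatment lasts without matching how old the material is when it begins. Anything that keeps building up beforehand will differ between you, however alike your technique is.

In this case, aggregates are building up. Your six-hour culture will probably contain microscopic ones of 5–30 µm, while her nine-hour culture may contain visible clumps, and perhaps more cells too. Size may affect killing, so you have no assurance of agreement, though nobody can promise a gap or give its direction. If one appears, you could easily mistake it for bad pipetting or an unreliable assay. In fact, each of you could be correctly measuring something found in infected joints.

Agree on an aggregate size, and work backwards to your start times. The six- and nine-hour landmarks have mixed support across labs, so verify them together in your actual plates. Check whole wells for clumps, and measure SYTO 9-stained aggregates by confocal microscopy at several times spanning six hours. To replicate each other, both dose when most cells are in 5–30 µm aggregates and nothing is visible, which probably means that she inoculates at noon. Then both repeat the assay, waiting for visible clumps. Count dispersed parallel wells at every dosing, compare your results within each size, and look at both sizes before reporting how effective oxacillin is.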